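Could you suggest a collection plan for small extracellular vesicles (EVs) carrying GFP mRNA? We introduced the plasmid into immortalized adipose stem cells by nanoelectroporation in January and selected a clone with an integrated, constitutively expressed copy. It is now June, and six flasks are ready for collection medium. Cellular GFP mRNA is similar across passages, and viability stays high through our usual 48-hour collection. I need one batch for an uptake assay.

Use your usual 48-hour collection. Harvest timing needs special care just after nanoelectroporation, when EV mRNA can peak around 8 hours and then drop despite continued expression and secretion. Your cells were pulsed months ago and express an integrated gene, so there is no post-pulse burst to catch.

Rinse the flasks, add EV-depleted medium and harvest two days later. Isolate small EVs by size exclusion, count the particles and measure GFP copies by RT-qPCR on DNase-treated RNA. Use those values to set the dose for your uptake assay.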